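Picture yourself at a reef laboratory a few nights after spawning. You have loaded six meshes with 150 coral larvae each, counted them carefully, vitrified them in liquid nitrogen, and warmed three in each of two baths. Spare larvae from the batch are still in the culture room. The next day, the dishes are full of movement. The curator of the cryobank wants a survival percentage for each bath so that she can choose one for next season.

Measure the volumes of your swimmers against untreated controls before you call each one a survivor. Vitrified larvae can apparently crack into pieces that look and swim like normal, smaller larvae. One animal then gets counted several times, however good your starting count, and recovery in whole-larva terms can be overstated two- to threefold. Your eye can easily miss this, because a body with a third of the volume is still about 70% as long.

Start with N, each mesh's count before cooling, and keep untreated and cryoprotectant-only controls of the same batch and age. Film 24 hours after warming, since early movers may die overnight. Count as S only normally shaped bodies that swim forward directionally. Leave out anything stationary, spinning in place or irregular.

Now photograph about 100 swimmers per group, chosen without regard to size, with a stage micrometer. Put each in up to 1 µl of seawater in a shallow well, and flatten the meniscus so that it does not magnify. Fit an ellipse and calculate V = (4/3)πb²c, where b is half the major axis and c is half the minor axis.

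Compare histograms and medians. A strong downward shift suggests fragmentation, and the cryoprotectant-only group helps reveal shrinkage from the solution alone. Finding more bodies than you loaded strengthens the case, but finding fewer settles nothing, because deaths can hide splitting.

Report 100 × S/N beside the treated-to-control median volume ratio. If sizes have shifted, call the percentage swimmer yield, an upper bound on whole-larva survival.

Two further checks are sensible but unvalidated. Recount above several cutoffs, such as the controls' fifth volume percentile, remembering that none separates fragments cleanly. Also multiply the yield by the ratio of mean volumes to estimate swimming tissue recovery.

The evidence for splitting is thin, so check your own species. Small swimmers may still be useful, but test their settlement separately.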